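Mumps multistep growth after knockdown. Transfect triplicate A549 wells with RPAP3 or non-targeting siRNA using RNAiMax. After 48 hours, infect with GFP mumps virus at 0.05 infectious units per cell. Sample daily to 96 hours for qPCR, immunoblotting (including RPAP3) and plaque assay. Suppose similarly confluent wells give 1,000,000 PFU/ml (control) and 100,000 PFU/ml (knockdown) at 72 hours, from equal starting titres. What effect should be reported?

Consider what a knockdown cell has been through by your 72-hour sample. It took up siRNA five days earlier, lost RPAP3 over the first day or two, and then most likely waited for a neighbour's progeny virus, since only about 5% of cells are infected initially. RPAP3 helps assemble several large cellular complexes, so that cell could be too unwell to make much virus.

For cell loss alone to explain your result, however, about 90% of the producing cells would have to be gone, which similar confluence rules out. Attached cells could be subtly impaired, but sickness severe enough to cut output tenfold would usually also slow growth or cause rounding and detachment over five days. General toxicity is therefore an unlikely main explanation, and a viability reading on uninfected wells would document that cheaply.

The cell also dilutes its siRNA as it divides, so RPAP3 may be returning when the later rounds of infection arrive. Division slows as the monolayer fills, though, and your daily blots will show any recovery. Partial recovery would tend to shrink the difference rather than create it.

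Report that RPAP3 siRNA reduced infectious mumps yield tenfold at 72 hours after infection, from 1,000,000 to 100,000 PFU/ml (1 log10, or 90%), with equal starting titres and similar confluence. Show it alongside the full growth curve and RPAP3 blots. This is a cumulative effect over several infection cycles, so the titre alone does not identify which step is affected.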